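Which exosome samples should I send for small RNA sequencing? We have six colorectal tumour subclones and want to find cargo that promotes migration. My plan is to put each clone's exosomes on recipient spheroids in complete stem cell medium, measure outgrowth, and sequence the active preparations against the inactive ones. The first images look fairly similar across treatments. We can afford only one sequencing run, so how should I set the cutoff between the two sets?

Classify the preparations by how well they restore migration after you reduce the recipients' own exosome release, and postpone sequencing until then. Your spheroids already have their own vesicles and strong growth factors, so they may be unable to respond further. A cutoff on the present data could put active preparations in your inactive set and leave you sequencing groups defined by noise.

1. Titrate GW4869 on the recipients, trying 10–20 µM. Choose a dose that keeps them viable for the entire assay and lowers vesicle release per cell. Expect a third or more of release to remain. If no tolerated dose lowers it, this approach cannot classify your samples.
2. In every run, include vehicle plus plain liposomes (A) and GW4869 plus liposomes (C). For each donor, add vehicle plus exosomes (B) and GW4869 plus exosomes (D). Equalise DMSO.
3. Harvest exosomes from untreated donors. Give 10 µg/mL of exosomal protein at plating and every 48 hours, maintaining the inhibitor.
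4. Photograph daily for up to a week, and express each area relative to its starting value.
5. Score donors by D − C across independent runs. Where inhibition is clear, also calculate the fraction rescued, (D − C)/(A − C). Test (D − C) − (B − A) to learn whether suppression exposed a hidden response.
6. Add back an equal amount of the recipients' own exosomes under inhibition. Check a cell-free mock isolate and proliferation too.

Sequence donors whose rescue differs reproducibly. If all preparations, including the recipients' own, rescue equally, you have no functional contrast on which to base a cargo search. If none rescues, the drug may be slowing cells through other effects on ceramide, so check with RAB27A knockdown.

Evidence for this design is limited to a little glioma culture work, and saturation is unproven, so pilot one donor first. Any cargo you find will be a candidate for supporting migration when vesicles are scarce, which does not establish that it accelerates untreated cells.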